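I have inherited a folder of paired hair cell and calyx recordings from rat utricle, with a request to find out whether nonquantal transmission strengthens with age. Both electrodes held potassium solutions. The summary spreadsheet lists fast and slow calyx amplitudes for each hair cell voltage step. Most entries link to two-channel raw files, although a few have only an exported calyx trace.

I could plot amplitude against age today, but I might be plotting how often seals broke. A detached presynaptic pipette can deliver K+ to the calyx on each depolarization, filling both spreadsheet columns with convincing numbers.

So my real starting point is the unsubtracted hair cell current behind each entry. I want holding voltage over holding current to exceed roughly 100 MΩ. Above all, I want membrane charging transients on small steps near −100 mV, and nonlinear activation with tails on large ones. Square currents proportional to voltage mean the entry goes. The calyx-only exports cannot support a transmission claim at all.

Next I'll flag calyx responses that jump equally at both ends of the step. Wherever the calyx received its own +10 mV pulse, I'll fit that relaxation too. A time constant within about 10% of the evoked one adds suspicion.

These thresholds are loose guides from young mice, and a partly failed seal could pass. I'll follow each rat pair over time for drift before comparing ages.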